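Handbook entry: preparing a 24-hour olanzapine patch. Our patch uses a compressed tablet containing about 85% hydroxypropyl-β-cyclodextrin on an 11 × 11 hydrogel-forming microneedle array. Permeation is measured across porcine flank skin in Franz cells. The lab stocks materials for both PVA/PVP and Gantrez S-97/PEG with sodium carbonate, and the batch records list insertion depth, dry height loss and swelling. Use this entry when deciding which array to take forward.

Approve an array only after testing it in skin with its intended tablet. Our Gantrez formulation can pass dry tests and still leave tips behind after a day under concentrated cyclodextrin.

1. Make PVA/PVP the first candidate, because it is more likely to survive this reservoir. Cast an aqueous blend containing, by weight, 15% PVA (85–124 kDa), 10% PVP (58 kDa) and 1.5% citric acid. Dry it, then crosslink at 130 °C for three hours. If Gantrez is required, plan for tip loss.
2. Count the needles, insert each candidate, add the actual tablet and leave it for all 24 hours. This step matters most, since neither dry compression nor swelling in buffer reproduces exposure to the dissolving excipient.
3. Run matched cells with glucose in place of cyclodextrin. Glucose is similar to cyclodextrin's building blocks but forms no inclusion complexes, so it helps distinguish an excipient effect from swelling or peeling damage. It serves only as a control, as little or no olanzapine will cross without the solubiliser.
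4. Put each removed array and its skin site under the microscope before wiping. Polymer fragments can look like drug deposits, so check filled pores against the corresponding needles.
5. Record tip loss as 100 × needles missing tips / needles originally present. List every replicate so that an average cannot hide a failed array.
6. Choose on intact removal, and only then on permeation. Replace the hydrogel if loss occurs only with cyclodextrin. Investigate curing, swelling and handling if the controls also break. Give no credit for extra swelling, which does not guarantee extra delivery.

This advice rests on limited, qualitative evidence. How many tips detach, when they do so and why are not established. Repeat these steps for lower cyclodextrin loads, other cyclodextrins, carbonate-free gels or shorter wear.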